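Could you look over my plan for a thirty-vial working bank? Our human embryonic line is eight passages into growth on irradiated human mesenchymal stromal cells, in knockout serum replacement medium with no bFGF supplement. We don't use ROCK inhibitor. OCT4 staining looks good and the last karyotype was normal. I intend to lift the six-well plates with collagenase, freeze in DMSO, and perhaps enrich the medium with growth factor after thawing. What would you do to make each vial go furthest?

I would make two changes: freeze Accutase single cells, and leave the recovery medium free of added bFGF.

Collagenase is meant to spare cells the poor survival that follows isolation. What you need, however, is colonies per vial, and in your system single cells can deliver more. The likely reasons are that each well provides many more potential colony founders and that cryoprotectant enters them more uniformly.

On your feeders, recovery falls as the bFGF dose rises. Even without freezing, a routine 4 ng/ml can cost half or more of the colonies from single embryonic cells. Delaying it for two days only partly avoids the loss.

Your cultures are already adapted, so start with a few wells.

1. Wash with PBS, then apply 1 ml of Accutase per well at 37°C until the colonies come apart easily. Try about nine minutes, though that timing is not optimized for freezing.
2. Gently pipette into single cells and add about 4 ml of medium.
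3. Run the suspension through a cell strainer, count it, and pellet at about 200 × g for five minutes.
4. Put each well into one vial using your existing DMSO procedure. Alongside these, freeze matched wells lifted with collagenase.
5. Thaw both kinds onto fresh mesenchymal feeders in triplicate, without bFGF at any point. You can seed as little as a twelfth of a vial per well.
6. Around day 12, score colonies that look undifferentiated and stain for alkaline phosphatase. Yield per harvested well equals the mean count divided by the fraction seeded, so multiply by twelve if you seeded twelfths.
7. Repeat the pluripotency staining and karyotype on recovered cultures, since dissociation can enrich abnormal clones.

Then make the thirty vials by whichever route performs better. The pilot matters because the evidence is limited, with no reliable size for the gain and nothing on long-term quality.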